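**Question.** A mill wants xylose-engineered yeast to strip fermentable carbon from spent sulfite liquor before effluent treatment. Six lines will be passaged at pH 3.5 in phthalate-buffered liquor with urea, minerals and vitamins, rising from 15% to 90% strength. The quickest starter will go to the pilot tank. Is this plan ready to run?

**Model answer.** The plan assumes that a ration which starts growth can carry it through every stage. Marginal nutrition can halt an organism partway, making it seem incapable of the rest. Nematode larvae can arrest on modestly diluted heat-killed bacteria, probably because heating destroys nutrients.

Here the late stage is xylose consumption, which follows hexoses and acetate. Lines that stop short are probably never selected for it. The winner could tolerate strong liquor yet leave xylose in the effluent, and the mill would underestimate what yeast can remove.

The plan therefore needs revising. Give about four lines 10 g/L yeast extract, because some lines evolved to high density this way later consume xylose on urea and minerals too. Restart passages at OD600 0.1 or less. Finally, screen all lines in concentrated mineral-supplemented liquor, ranking isolates by residual xylose and biomass ahead of lag.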